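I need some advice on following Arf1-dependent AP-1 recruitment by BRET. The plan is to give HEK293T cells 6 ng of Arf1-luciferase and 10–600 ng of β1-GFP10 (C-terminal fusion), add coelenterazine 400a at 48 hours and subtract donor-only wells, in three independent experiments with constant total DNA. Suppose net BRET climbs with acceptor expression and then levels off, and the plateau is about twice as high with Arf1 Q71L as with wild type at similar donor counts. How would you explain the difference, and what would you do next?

The informative detail is that the plateau changed. At saturating acceptor, its height reflects the fraction of donors near an acceptor and the efficiency of transfer, so doubling it does not mean doubling affinity. Could geometry alone explain it? That seems unlikely, since both conditions use the same tags, Q71L is a single substitution, and GFP10 sits beyond β1's long flexible hinge, which tends to average out orientation. Similar donor counts also argue against an expression difference.

The natural explanation is that Q71L hydrolyses GTP poorly. More of it stays active on Golgi and endosomal membranes, holding AP-1 there, whereas wild-type Arf1 cycles and spends much of its time GDP-bound in the cytosol. Your result fits greater steady-state, GTP-dependent recruitment.

Next I would fit the plateau and BRET50 against measured fluorescence/luminescence for each experiment, and add Arf1 T31N, which should give a low signal. Then I would apply brefeldin A at a near-plateau acceptor dose. Wild-type BRET should fall within minutes, while Q71L should be comparatively resistant.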